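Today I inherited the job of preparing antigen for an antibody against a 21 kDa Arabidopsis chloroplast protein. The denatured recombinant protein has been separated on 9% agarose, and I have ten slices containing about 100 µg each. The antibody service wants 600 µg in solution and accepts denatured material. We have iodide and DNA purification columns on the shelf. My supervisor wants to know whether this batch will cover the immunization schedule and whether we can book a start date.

Before any slice is heated, I must add fresh β-mercaptoethanol to about 1%. Otherwise much of my antigen could bind to the silica and stay there, possibly as oxidized aggregates. I can't count on rescuing it with reductant in the eluent, and a clean flow-through would give me false confidence.

I need 60% recovery from my 1 mg. Getting around three quarters would cover the order, whereas the unmodified DNA procedure could leave me well short. That expectation rests on limited evidence, so I'll split one slice and try the halves with and without thiol before promising a date.

For each volume of gel, I'll use ten of 7.5 M NaI and four of 3.75 M NaCl, reaching 5 M and 1 M. With the thiol in, I'll lower the pH to just below 5, a small help at 21 kDa. Then I'll melt briefly, load in portions, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris at pH 8, after checking that the service accepts this buffer. I'll book once the pooled eluate, measured against input dilutions on a gel, reaches 600 µg.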